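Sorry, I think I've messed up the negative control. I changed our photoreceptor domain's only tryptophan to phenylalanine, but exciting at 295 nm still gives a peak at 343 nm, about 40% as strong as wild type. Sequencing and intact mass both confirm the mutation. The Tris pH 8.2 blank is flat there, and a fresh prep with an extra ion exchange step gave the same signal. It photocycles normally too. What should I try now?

You haven't messed up the mutant. My best bet is tyrosinate, which absorbs at 295 nm and mimics tryptophan at 340 to 345 nm. Proteins can lower tyrosine's pKa from about 10.5 enough to ionize it at your pH. An excited tyrosine can also hand its proton to a nearby carboxylate.

The other serious candidate is a tryptophan-containing contaminant. The unchanged signal after ion exchange argues against it, but if your chromophore strongly quenches the wild type tryptophan, a little impurity could account for 40%.

- Start by unfolding both proteins in 6 M guanidinium chloride at pH 6.5, with a matching blank. Tyrosinate emission should disappear, leaving ordinary tyrosine near 303 nm when excited at 275 nm. Tryptophan will persist near 350 nm with 295 nm excitation.
- Follow the folded mutant's emission and 295 nm absorbance from pH 6 to 11, as stability allows, alongside free tyrosine. A rise near pH 8 supports tyrosinate if the fold and chromophore are unchanged, although proton transfer within a buried site can be insensitive to pH.
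- If the band survives unfolding, run an overloaded gel and gel filtration, keeping fractions with the least fluorescence per chromophore absorbance.

If it is tyrosinate, your control is valid, but wild type peak positions and quenching probably reflect both emitters. Work at a lower pH if that suppresses it, or subtract the concentration-matched mutant as an approximate background. Dark-adapt the samples identically, since quenching can change during the photocycle.

To isolate the site, incorporate 7-azatryptophan using a tryptophan auxotroph, excite at 310 nm and detect near 380 nm. Check that unlabeled protein gives no band and labeled protein photocycles normally. I'd only mutate candidate tyrosines if the background still obscures your measurement.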